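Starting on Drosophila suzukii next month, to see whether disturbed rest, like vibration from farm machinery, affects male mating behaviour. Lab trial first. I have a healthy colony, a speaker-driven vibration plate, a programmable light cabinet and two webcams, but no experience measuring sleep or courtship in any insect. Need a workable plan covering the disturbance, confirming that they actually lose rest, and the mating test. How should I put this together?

I'd compare one night of vibration with undisturbed controls, then test mating at dawn, when suzukii are most inclined to court. Keep everything at 22 to 24°C and 60 to 70% humidity on a 12:12 light cycle. Collect virgins within a few hours of emergence, sexing them by the female's serrated ovipositor because male wing spots develop later. House males singly and test at four to six days.

Get the rest measurement working first. Put males in clear tubes, about 5 by 65 mm, with food at one end and cotton at the other. Film one group per webcam under 850 nm infrared light, removing the cameras' infrared filters. One frame per second is enough, and free software such as ezTrack can follow each fly. Count five minutes of immobility as sleep, the convention borrowed from melanogaster. Allow a day to settle and two for baseline.

For the disturbance, start around 100 to 200 Hz, with pulses of two to five seconds at random intervals averaging a minute, since flies habituate to steady vibration. Pilot three amplitudes and take the lowest that removes most night sleep without injury. Score movement between pulses so shaking isn't mistaken for walking, and look for rebound sleep next morning in a separate batch. Keep controls on a mechanically isolated support, and check that the speaker doesn't warm the tubes. If flies sleep through it, increase the amplitude or pulse rate.

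Within 30 minutes of lights-on, with vibration off, aspirate each male into a well-lit arena about 2 to 3 cm across with an undisturbed virgin female. Film for an hour, scoring blind the courtship latency, the fraction of the first ten minutes spent courting, and mating success. Practise on controls first, and if few mate, try older flies, a slice of fruit or longer observation.

Aim for 40 males per treatment over at least three nights. In melanogaster, one night's lost sleep can leave dawn courtship nearly normal, while longer or later disturbance reduces it. Suzukii may differ, but before concluding there's no effect, try 16 hours ending four hours after lights-on, testing controls at that time too. Later, add a group given the same total vibration in half the time, ending at the same hour, to help separate lost sleep from general stress, and replay vibration measured on a farm.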